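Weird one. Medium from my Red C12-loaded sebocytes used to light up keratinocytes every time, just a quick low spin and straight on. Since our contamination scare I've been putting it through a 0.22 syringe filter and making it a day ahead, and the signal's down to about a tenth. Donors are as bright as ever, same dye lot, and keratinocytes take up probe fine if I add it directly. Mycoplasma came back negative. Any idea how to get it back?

My best bet is that the filter is removing your signal. Sebocytes shed lipid droplets and fatty debris that survive a low spin, and a 0.22 µm membrane traps much of that while also adsorbing hydrophobic dye. Overnight storage is the second suspect, since labeled lipid can stick to the tube or float into a layer you leave behind.

Split one harvest four ways: fresh unfiltered, fresh filtered, stored unfiltered and stored filtered. Stagger collection by a day if you want to treat everything together, and read each medium's fluorescence against a blank before adding it.

If filtering is responsible, go back to your original spin, collecting aseptically from donors grown in prefiltered medium. If storage is responsible, use it the same day, or keep it dark at 4°C in glass, then warm and mix it well. Avoid hard spins, which float droplets and pellet debris.

If you must filter, try low-binding PES or PVDF, prerinse with medium containing BSA and discard the first milliliter. That helps with adsorption, but won't rescue particles that are too big. A 5 µm filter should pass more of those, though it won't sterilize.

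Keep the filtered arm as a control, because a large loss despite a blocked membrane suggests that the transfer is mostly carried by particles.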